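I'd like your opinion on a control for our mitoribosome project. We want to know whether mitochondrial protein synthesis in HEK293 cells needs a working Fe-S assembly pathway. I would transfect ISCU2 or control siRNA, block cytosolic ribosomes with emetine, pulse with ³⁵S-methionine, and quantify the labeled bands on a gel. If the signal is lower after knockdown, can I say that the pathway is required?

The usual approach is to deplete a core factor and look for a drop, and its flaw is that the depleted cells accumulate iron. When the readout is ⁵⁵Fe in a mitoribosome pull-down, that may keep counts up or raise them despite real clusters. Labs get different results there, so anyone counting iron should compare lysate and resin with and without knockdown.

Your label, however, is ³⁵S in newly made protein. Surplus iron adds no radioactivity to those bands, wherever it ends up, so your design works as it stands.

Confirm ISCU2 depletion by blot, and give both cultures the same emetine treatment and pulse. Load equal amounts of protein, quantify the mitochondrial translation products, and normalize each lane to a total-protein stain. Then compare knockdown with control across independent transfections.

A decrease would speak to Fe-S assembly as a whole, without singling out the ribosome's own clusters, and that is the question you asked. Go ahead, and if labeling falls reproducibly, report that mitochondrial translation requires the pathway.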